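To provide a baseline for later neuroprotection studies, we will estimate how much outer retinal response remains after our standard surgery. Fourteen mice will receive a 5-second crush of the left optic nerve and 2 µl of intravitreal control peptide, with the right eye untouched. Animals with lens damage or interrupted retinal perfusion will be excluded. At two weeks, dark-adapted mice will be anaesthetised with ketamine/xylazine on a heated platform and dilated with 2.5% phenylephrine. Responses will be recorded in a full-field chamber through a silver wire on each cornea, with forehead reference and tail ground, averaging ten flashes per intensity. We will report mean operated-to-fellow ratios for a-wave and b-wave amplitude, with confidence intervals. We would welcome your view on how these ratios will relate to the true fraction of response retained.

Following the signal from the flash, light first has to pass the pupil. Phenylephrine alone leaves the sphincter active, so unequal pupils could give unequal retinal illumination. However, dark adaptation and ketamine/xylazine favour wide pupils, the intact eye drives constriction on both sides, and each response peaks before constriction develops. A modest size difference would barely affect bright-flash amplitudes, and you exclude lens damage.

Photoreceptors then generate the a-wave, and bipolar cells generate most of the b-wave. Crush kills ganglion cells, which contribute appreciably only near threshold. With perfusion preserved, any remaining injection injury is part of the surgical effect you want to measure.

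The current finally reaches the cornea, with some shunted through surrounding tissue or picked up by the opposite electrode. Cross-talk would pull ratios towards one, but it is probably only a few percent and matters little when both eyes respond similarly. The injected volume will have cleared by two weeks, while temperature and anaesthesia affect both eyes together.

Your ratios should therefore estimate the true retained fraction well, and I would expect values near one or slightly below. They describe outer retinal function in eyes that pass your exclusions, so ganglion cell protection will need its own readout.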